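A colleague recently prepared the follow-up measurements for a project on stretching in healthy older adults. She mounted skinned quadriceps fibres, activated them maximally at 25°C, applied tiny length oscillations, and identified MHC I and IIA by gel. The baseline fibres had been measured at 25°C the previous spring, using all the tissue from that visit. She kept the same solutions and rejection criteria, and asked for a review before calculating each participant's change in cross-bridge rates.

Her temperature is the right one. A cool bath deserves questioning when someone wants kinetics at body temperature and avoids 37°C only for fear of destroying fast fibres. That fragility appears to depend on protocol. Given glutaraldehyde-fixed ends, a preliminary contraction at 15°C and very small oscillations, roughly nineteen in twenty fibres of either type can be expected to last three minutes, although the supporting evidence is limited.

Here, however, the baseline exists only at 25°C. Her choice follows from the need to match it and involves no assumption about survival. Warming the follow-up fibres would speed their kinetics and make the effect of temperature inseparable from any change between visits.

She should proceed as intended. She should apply the original limits for tension loss and fit quality, average each rate by participant, visit and fibre type, and estimate the paired differences with confidence intervals. Her report should list exclusions and state that the findings apply at 25°C. Nothing in this comparison calls for repeating the measurements in a warmer bath.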